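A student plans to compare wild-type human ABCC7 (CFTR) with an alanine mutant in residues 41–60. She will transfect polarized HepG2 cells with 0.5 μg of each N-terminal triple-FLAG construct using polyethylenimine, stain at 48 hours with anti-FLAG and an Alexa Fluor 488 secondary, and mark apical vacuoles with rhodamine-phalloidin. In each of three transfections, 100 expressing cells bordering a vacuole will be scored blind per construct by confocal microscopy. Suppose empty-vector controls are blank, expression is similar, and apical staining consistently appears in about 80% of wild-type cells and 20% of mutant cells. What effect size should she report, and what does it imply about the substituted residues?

The blank empty-vector controls show that the staining reports the transfected protein, and similar expression makes abundance an unlikely explanation for the difference.

Could the triple-FLAG tag, sitting at the same end as the substitutions, itself keep ABCC7 from the apical membrane? If it did, tagged wild-type protein would localize poorly, yet it reaches the vacuole in about 80% of cells. The mutant carries the identical tag, so the drop can reasonably be assigned to the substitutions.

The absolute difference is 80% − 20% = 60 percentage points. The mutant's frequency is 20/80 = 0.25 times that of wild type, a 75% relative reduction. These figures describe the proportion of cells with apical staining, rather than the amount of protein delivered per cell. She should calculate the difference within each transfection and give the mean and confidence interval with n = 3, since the transfections are the independent replicates.

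Localization at 48 hours reflects folding, export from the endoplasmic reticulum, sorting and retention, so the residues could contribute at any of these steps.

She should report a fall of about 60 percentage points, to one quarter of the wild-type frequency, and conclude that one or more of the substituted residues within 41–60 are needed for efficient apical localization of ABCC7 in HepG2 cells.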